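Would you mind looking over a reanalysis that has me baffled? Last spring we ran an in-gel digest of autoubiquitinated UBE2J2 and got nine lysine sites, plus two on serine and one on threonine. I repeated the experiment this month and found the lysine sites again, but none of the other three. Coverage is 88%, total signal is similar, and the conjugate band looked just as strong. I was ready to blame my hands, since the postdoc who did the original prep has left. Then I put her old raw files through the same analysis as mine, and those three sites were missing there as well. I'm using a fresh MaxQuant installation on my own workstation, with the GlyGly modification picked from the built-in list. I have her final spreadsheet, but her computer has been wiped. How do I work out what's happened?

Most likely your search isn't looking for them. MaxQuant's built-in GlyGly (K) modification covers only lysine, and she probably used a custom version. Losing the sites from her own raw files points to the analysis, so your hands are not the suspect.

1. Look for mqpar.xml or parameters.txt beside her raw files or at the facility. Her spreadsheet headers may also name the modification or reveal a different search engine.
2. In Configuration, create a GlyGly modification with the same composition (+114.0429 Da) on K, S and T. Save, restart and select it as a variable modification in place of the original.
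3. Search her files first, with Trypsin/P and three missed cleavages, then yours.
4. If her sites remain missing, compare the FASTA, software version and score cutoffs, and inspect the spectra using her scan numbers or precursor masses.

If they return only in her data, suspect ester hydrolysis in your prep. Abundant esters can survive an ordinary in-gel digest, but heat and long incubations at pH 8 cause losses. Denature in SDS at room temperature, and include a ubiquitin-charged E2 with serine at its active site as a positive control. If needed, try Arg-C Ultra and Lys-C for 3 hours at pH 5 and 37 °C, on the control first, since the benefit for GlyGly is uncertain.

Such sites are plausible for UBE2J2, but look for localisation probabilities above 0.75 and fragments excluding nearby lysines. Two iodoacetamide additions have exactly the mass of GlyGly, so use chloroacetamide next time, with a no-ATP control.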